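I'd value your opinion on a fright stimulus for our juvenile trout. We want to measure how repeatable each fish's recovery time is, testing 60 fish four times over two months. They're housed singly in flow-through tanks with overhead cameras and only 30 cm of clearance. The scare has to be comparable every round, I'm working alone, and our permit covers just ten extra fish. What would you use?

I'd use a mechanical tap on the tank wall, from a small rubber-tipped pendulum released from a fixed stop by a string pulled out of sight. It needs no headroom, leaves the camera view clear, and delivers the same energy every time. One portable unit that seats in an identical position on each tank is manageable alone.

The main risk is startling neighbors, so stand the tanks on dense foam, screen them, and check the adjacent cameras during a trial strike.

There are two reasonable alternatives:

- A dark silhouette pulled across the tank on a motorized rail is better if vibration carries through the rack, though it briefly hides the fish.
- A tethered weight dropped 15 to 20 cm into the water is better if the tap is too mild, though ripples interfere with tracking.

I'd avoid skin extract, because it costs donor fish and its washout time would become part of your recovery measure.

Use the ten extra fish as a pilot. Find a strength that startles nearly all of them but allows recovery within about 20 minutes, then repeat it two weeks later to check habituation. Space the real rounds 18 to 20 days apart, keeping time of day and time since feeding constant. Record ten minutes of baseline, define recovery beforehand, and fit round as a fixed effect so that shared habituation doesn't depress repeatability.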